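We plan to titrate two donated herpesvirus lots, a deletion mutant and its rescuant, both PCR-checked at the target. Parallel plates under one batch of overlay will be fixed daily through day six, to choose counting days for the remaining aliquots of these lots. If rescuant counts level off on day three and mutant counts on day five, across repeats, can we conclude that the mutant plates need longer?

**Best answer.** Overlay differences can alter plaque development, but you're using a single batch. What catches my eye is a pair of inherited stocks verified at only one site. Such stocks can carry unrelated mutations, which mislead when their effects are assigned to the engineered change. A claim that the deletion slows plaque formation would need whole-genome comparison.

Your purpose, though, is to choose counting days for these very lots. Other mutations may well contribute to the delay, but they will also be in the remaining aliquots, and the wait is the same whatever causes it.

So yes, that result would support your conclusion. Run the time course as planned and, if it comes out that way, count the rescuant on day three and the mutant on day five.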